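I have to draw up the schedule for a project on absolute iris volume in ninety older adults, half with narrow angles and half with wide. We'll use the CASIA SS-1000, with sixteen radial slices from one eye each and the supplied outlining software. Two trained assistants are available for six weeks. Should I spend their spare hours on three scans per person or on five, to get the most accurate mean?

Before counting repeats, I should ask what they share. All of them will pass through one edge-finding routine. Repetition reduces errors that vary from one attempt to the next, but a routine that stops early at a faint edge does so again and again.

In these scans it usually stops short of the iris root and often misses the pupil margin. The likely reasons are light lost in pigment and weak contrast against the lens. Five scans would therefore give me a tidy mean that was still too small, and I'd have used up the hours needed to repair it.

The shortfall is about 3-3.5 µL, or 7-10%, even when the scan is clear, so the time should go into correction. One good scan per person gives 1,440 slices. I'll time the first five eyes and book the rest from that, covering both angle groups, since both lose a similar volume. One assistant will extend each outline to the ciliary body junction, the pupil margin and the outer edge of the posterior pigment epithelium. The other will check it before we recompute. I'll keep the last few days for revisiting any iris that shrinks on correction, and start the statistics only after that.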